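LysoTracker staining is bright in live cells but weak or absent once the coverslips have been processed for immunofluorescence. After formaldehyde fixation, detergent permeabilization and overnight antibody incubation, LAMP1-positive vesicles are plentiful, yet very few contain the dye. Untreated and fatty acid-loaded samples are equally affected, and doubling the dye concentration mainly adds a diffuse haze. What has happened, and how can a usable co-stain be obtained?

The dye has almost certainly washed out. LysoTracker is a weak base held in lysosomes by their acidity. Fixation collapses the pH gradient, and detergent and overnight incubation remove most of what remains. Extra dye therefore only adds background, while the plentiful LAMP1 shows that the organelles are still there.

The most dependable way to retain the acidity information is to image twice. Load cells on a gridded glass-bottom dish with 50 to 75 nM LysoTracker for 30 minutes and image live. Fix immediately, ideally on the stage because lysosomes move, then stain for LAMP1 and align the same fields.

For a same-coverslip attempt, use LysoTracker Red DND-99, which survives fixation better than Green. Fix in 4% formaldehyde for 15 minutes, use 0.05% saponin, shorten the primary incubation to an hour and image that day. Checking one coverslip after each step will reveal where the signal goes. Saponin also preserves lipid droplets better than Triton in the fatty acid-loaded samples.

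If retention is still poor, switch to DAMP, a fixable acidity probe detected with an anti-DNP antibody. If the aim is simply to identify lysosomes, co-stain for cathepsin D, or load lysine-fixable fluorescent dextran overnight and chase for 3 to 4 hours. Both tolerate processing, although neither reports pH.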